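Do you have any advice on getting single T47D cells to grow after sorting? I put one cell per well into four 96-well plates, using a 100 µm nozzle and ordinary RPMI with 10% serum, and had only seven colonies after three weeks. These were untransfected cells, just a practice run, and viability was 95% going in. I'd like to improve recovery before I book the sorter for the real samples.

Conditioned medium is your best bet, since T47D cells grow poorly alone. Your nozzle is fine.

- Sort into 150 to 200 µl of half fresh, half conditioned medium, with 20% serum and 10 µg/ml insulin. Collect the conditioned medium from subconfluent cultures after 48 hours and filter it.
- Keep phenol red and avoid stripped serum, as these cells depend on oestrogen.
- Harvest gently with Accutase, use a viability dye and check plate alignment.
- Fill the outer wells with PBS, leave the plates for a week, then half-feed weekly. Allow four to five weeks.

Try this by limiting dilution before booking, with and without 10 µM Y-27632. If only sorted cells struggle, bulk sort, let them recover and clone by dilution.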